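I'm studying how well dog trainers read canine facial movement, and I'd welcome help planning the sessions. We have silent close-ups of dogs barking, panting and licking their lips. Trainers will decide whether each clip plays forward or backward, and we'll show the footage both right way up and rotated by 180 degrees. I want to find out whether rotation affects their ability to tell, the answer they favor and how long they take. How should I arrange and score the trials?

Most people would begin by shuffling all four conditions together. Here that can create some of the differences you want to measure. A rotated dog looks abnormal, as does reversed movement, so trainers may partly link upright with "forward" and rotated with "backward". Repeated changes of orientation may also slow rotated trials disproportionately. I would proceed as follows.

1. Put upright and rotated clips in separate blocks, changing orientation only across a break. Assign half the trainers to each order. This is the decision that matters most.
2. Within each block, present equal numbers of forward and backward clips in random order.
3. Use the same footage in both orientations, and note which clips contain blinks. In human faces, blinks help reveal direction, while clips without them attract more "forward" answers.
4. Enable the response keys once the clip finishes, so that viewing time is equal.
5. For every trainer and orientation, calculate H, the share of forward clips labeled forward, and F, the share of backward clips labeled forward. Apply the inverse cumulative normal, z, to obtain sensitivity, d′ = z(H) − z(F), and criterion, c = −[z(H) + z(F)]/2.
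6. Compare orientations on d′, c and log reaction time, and check whether the differences depend on which block came first.
7. Test each criterion against zero as well. A negative value means a preference for "forward", which can persist in both blocks.

A true upright advantage in sensitivity should remain under this arrangement, whereas bias and speed differences caused by mixing should fade. If you have already collected shuffled sessions, report their sensitivity effect, but flag the other two as possibly reflecting response association and switching.

The support for this advice is limited and comes from human faces, and the mechanisms are still hypotheses. You can check it with dogs by randomly allocating trainers to shuffled or blocked sessions with the same number of trials, then testing the interaction between design and orientation.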